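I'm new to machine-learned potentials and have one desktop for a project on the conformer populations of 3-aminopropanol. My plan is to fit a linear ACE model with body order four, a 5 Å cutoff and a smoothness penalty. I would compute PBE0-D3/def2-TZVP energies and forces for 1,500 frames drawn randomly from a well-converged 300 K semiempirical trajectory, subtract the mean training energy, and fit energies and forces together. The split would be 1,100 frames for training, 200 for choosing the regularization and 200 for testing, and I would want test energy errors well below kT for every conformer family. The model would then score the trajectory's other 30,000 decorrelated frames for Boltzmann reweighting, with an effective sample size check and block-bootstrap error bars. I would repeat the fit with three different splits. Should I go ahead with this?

Your problem suits a linear ACE model well. With 14 atoms, each frame supplies 42 force components and an energy, so 1,100 frames give about 47,000 fitting targets. That should support a moderately sized, regularized basis, and the reference calculations will probably take days on a desktop. Subtracting the mean energy is harmless because every frame has the same composition, so the offset cancels from the populations.

The 5 Å cutoff is shorter than the most extended conformers, but the central atoms see essentially the whole molecule, and the intramolecular OH···N hydrogen bond lies well within range. Any important missing interaction should appear in your errors for each family. The familiar danger of a potential wandering into unphysical geometries hardly applies, since you are only scoring frames from the same distribution as the training set. Leakage between training and test data is also unlikely to matter with decorrelated frames.

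The more serious risk is poor overlap between the semiempirical and DFT ensembles. Differences in bond lengths or hydrogen bond strength could concentrate the weight in a few frames, however accurate the fit. I cannot tell in advance how severe that will be, but your effective sample size check tests exactly this, and the block bootstrap will show the resulting uncertainty. Reweighting cannot recover a basin that was never visited, though that seems unlikely for a well-converged trajectory of a molecule with so few torsions. Very rare families will have few test frames, so their populations will be the least certain.

Yes, go ahead as planned. If the family errors meet your target, the effective sample size remains healthy and the three fits agree, you can report the results as classical populations of the isolated molecule at 300 K at approximately the PBE0-D3/def2-TZVP level.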